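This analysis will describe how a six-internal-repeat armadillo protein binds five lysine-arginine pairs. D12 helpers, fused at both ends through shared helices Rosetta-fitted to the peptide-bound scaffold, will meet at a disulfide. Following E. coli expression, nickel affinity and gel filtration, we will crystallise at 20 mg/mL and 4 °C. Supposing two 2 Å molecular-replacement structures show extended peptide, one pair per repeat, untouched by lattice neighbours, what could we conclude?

Diffraction reports electron density averaged over many molecules, with initial phases supplied here by a search model. The first question is therefore whether the peptide could appear without being there. An empty groove would contain scattered water and perhaps buffer ions, which at 2 Å would not resemble a continuous ten-residue backbone with lysine and arginine side chains. Difference density calculated before adding the peptide makes model bias an unlikely explanation.

A more specific concern is that the shared helices and disulfide could force the scaffold into an unnatural curvature. Binding one pair per repeat requires the pocket spacing to match an extended dipeptide, roughly 6.5–7 Å. A mismatch of even half an ångström per repeat would accumulate to about 2 Å across five pairs, spoiling contacts towards the ends. Harmful strain should therefore produce frayed or irregular binding, contrary to the supposed result. The helices were also fitted to the peptide-bound scaffold, so the ring favours a shape the protein already adopts. It may stabilise that shape, but is unlikely to invent five sets of matching side-chain contacts.

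Averaging could also conceal alternative registers, because five identical pairs can occupy six similar repeats in more than one way. That would appear as weaker density at the ends, possibly extending over six sites. It would complicate residue numbering while leaving the repeated contacts unchanged.

The structures would support regular, modular recognition: the peptide lies extended along the groove, with each lysine-arginine pair engaging one repeat, in an arrangement not imposed by lattice contacts with the peptide. The backbone hydrogen bonds and side-chain pockets could be described with confidence and very likely apply to the unfused protein. The structures alone would not establish affinity, a unique register in solution or the curvature of the unbound scaffold.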